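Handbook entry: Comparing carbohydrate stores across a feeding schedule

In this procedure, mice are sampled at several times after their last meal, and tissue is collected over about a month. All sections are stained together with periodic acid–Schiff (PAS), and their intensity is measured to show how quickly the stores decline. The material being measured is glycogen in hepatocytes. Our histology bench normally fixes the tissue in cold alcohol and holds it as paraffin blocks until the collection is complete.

PAS signal arises when periodic acid oxidizes sugar residues to aldehydes, which react with Schiff reagent to give a magenta, fluorescent product. The image therefore reflects the carbohydrate that survives handling.

Alcohol is a concern when measuring amylopectin fluorescence in Toxoplasma cysts. Those granules are water-insoluble, and methanol fixation and storage dim them, so they are fixed in paraformaldehyde and refrigerated in buffer. Here the target is liver glycogen, which can leach into water. The usual reason for choosing alcohol holds, and the normal procedure should be followed.

1. Cut thin pieces from the same liver lobe immediately after death. Glycogen breaks down quickly, and thin pieces fix more evenly.
2. Place them in cold absolute ethanol, using the same fixation time for every animal. Glycogen is insoluble in ethanol and stays in the tissue.
3. Clear the tissue, embed it in paraffin and store the blocks. This avoids prolonged contact with water while the series accumulates.
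4. Cut all sections at one thickness and keep flotation brief. Thicker sections give more signal regardless of feeding time.
5. Dewax and rehydrate the sections. Treat one from each block with diastase and its neighbor with buffer alone, because PAS also stains carbohydrates other than glycogen.
6. Stain them together with 0.5% periodic acid for 5 minutes, a water rinse, Schiff reagent for 15 minutes and a thorough tap water wash. A shared run limits variation from reagents and timing.
7. Dehydrate, mount and image with constant settings. Sample portal and central zones alike, because glycogen is unevenly distributed. Avoid the edges, where fixation artifacts are often strongest.
8. Subtract the digested section's mean optical density from that of its neighbor, and plot one value per mouse against time since feeding. This difference is the relative glycogen signal.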